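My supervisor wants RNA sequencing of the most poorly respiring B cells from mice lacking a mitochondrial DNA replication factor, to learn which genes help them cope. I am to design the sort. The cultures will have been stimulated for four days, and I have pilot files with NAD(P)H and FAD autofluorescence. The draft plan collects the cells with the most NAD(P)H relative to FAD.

That gate could make me sequence the wrong cells. Acute blockade raises NAD(P)H, but chronically impaired B cells can remain near resting levels, pushing FAD/(NAD(P)H+FAD) upward. Not every lab sees this, so I will check before sorting. I will equilibrate resting and stimulated mutants and controls for 45–60 minutes with and without glucose, then follow NAD(P)H after roughly 10 µM oligomycin. A population that barely responds is my candidate, however high its ratio. Once oxygen consumption confirms the defect, I will sort that population from untreated aliquots.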